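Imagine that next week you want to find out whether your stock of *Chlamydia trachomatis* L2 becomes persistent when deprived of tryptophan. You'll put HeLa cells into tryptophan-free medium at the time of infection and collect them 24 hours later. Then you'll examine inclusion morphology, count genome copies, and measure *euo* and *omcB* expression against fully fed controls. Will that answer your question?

Start the withdrawal right at infection, just as planned, because that produces persistence by 24 hours. When would this medium let you down? It would if you were asking about *ytgCR* polarity. It leaves that transcript's 3′:5′ ratio unreduced even in starved bacteria, so you'd add indolmycin before believing a negative. But every readout here scores persistence itself, which the medium delivers. Look for small inclusions with enlarged bacteria, fewer genomes, sustained *euo* and reduced *omcB*. Go ahead with your two conditions and interpret them in the ordinary way.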